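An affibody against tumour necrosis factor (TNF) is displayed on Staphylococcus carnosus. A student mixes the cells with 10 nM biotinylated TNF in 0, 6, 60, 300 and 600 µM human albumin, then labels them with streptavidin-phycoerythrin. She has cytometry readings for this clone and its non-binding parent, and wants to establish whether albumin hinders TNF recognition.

Must the curve be level if albumin does not compete?

No. Hundreds of micromolar albumin can push a binder's fluorescence upward, masking partial inhibition. Evidence is sparse, so she must check locally.

Why won't subtracting the parent help?

The increase requires target binding, and the parent captures no TNF.

What should she add, and how should she read it?

She should test an unrelated TNF binder lacking albumin affinity at all five concentrations and compare fold changes from zero. Matching increases, with the parent flat, mean preserved recognition. An affibody that trails may be competing with albumin.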